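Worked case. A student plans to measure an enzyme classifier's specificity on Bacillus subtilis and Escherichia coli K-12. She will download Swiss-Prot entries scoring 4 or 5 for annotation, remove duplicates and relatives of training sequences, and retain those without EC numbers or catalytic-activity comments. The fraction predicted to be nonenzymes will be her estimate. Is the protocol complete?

Notice that her last filter tests the description of each object, whereas her conclusion concerns the object itself. Descriptions have gaps, so filtering out every declared positive leaves the undeclared ones behind.

Here those are enzymes whose activity appears only in a name, a family or a Gene Ontology term. Each one correctly detected lowers her estimate, and she will probably judge the classifier less specific than it is.

The protocol needs an audit, because missing EC and catalytic-activity annotations do not make a protein a nonenzyme, whatever its annotation score. Before seeing predictions, she should use the other fields to grade every retained protein as enzyme, likely enzyme, uncertain or supported nonenzyme, watching for inhibitors and noncatalytic subunits with enzyme-like names. She should then compare the fraction flagged across grades, and calculate specificity on the supported nonenzymes, first alone and then with the uncertain group added.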